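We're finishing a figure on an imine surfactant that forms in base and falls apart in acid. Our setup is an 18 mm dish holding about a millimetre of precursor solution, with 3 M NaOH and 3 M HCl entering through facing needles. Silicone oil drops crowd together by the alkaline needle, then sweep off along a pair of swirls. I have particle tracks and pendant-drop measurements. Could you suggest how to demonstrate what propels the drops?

The usual argument pairs lower surface tension in base with tracks leading away from it and concludes Marangoni propulsion. Its flaw is that such strong feeds can create those swirls themselves, perhaps through density differences.

Make three panels: the full recipe, no amine and no aldehyde. Use the same liquid height and the same acid and base feeds throughout. Beneath each, report swirl speed and crowding separately. If both incomplete recipes swirl but neither crowds, credit the feeds with circulation and the imine with gathering the drops. Faster swirls in the full recipe would suggest that it also helps propel them.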